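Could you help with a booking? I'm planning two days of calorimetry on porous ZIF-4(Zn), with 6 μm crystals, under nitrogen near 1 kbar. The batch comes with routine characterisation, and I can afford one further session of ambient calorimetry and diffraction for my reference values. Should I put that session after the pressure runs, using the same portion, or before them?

People usually worry that the crystals are too coarse to transform, but yours are comfortably below 10 μm. I'd look at what surrounds them, because a helper ingredient in large excess can alter a sample through quite weak interactions. In mouthwash, the preservative benzoate weakens the antiseptic, probably by associating with it, so the pure compound and the mixture give different answers.

Your powder and nitrogen also make a mixture. An earlier reference would overstate how much is working, making the entropy change per active gram read low.

Book the session afterwards. Nitrogen enters ZIF-4 and changes it lastingly within hours, well short of published collapse limits. Expect a transition about 50 K higher, probably from trapped gas, and over half the mass inactive, much of it as a dense polymorph. Characterise it as a new material: scan widely for a weak peak, quantify phases above and below it, and only then normalise your heats.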